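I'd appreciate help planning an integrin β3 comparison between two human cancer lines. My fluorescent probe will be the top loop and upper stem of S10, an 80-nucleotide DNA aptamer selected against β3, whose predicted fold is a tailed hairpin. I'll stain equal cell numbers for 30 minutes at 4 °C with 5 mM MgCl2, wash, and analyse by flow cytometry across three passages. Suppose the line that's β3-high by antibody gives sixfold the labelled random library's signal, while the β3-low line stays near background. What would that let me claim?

Your probe lacks sequence that was present during selection, so it could have lost contacts or stem stability. However, keeping the loop and its supporting stem is the usual way to preserve a hairpin's binding site, and both cold and 5 mM magnesium favour pairing. To spoil the comparison, trimming would have to push binding down towards background. A sixfold signal would show that this hadn't happened, although it wouldn't show that affinity equals that of full-length S10.

I would also consider whether the probe runs out or washes off. As a rough estimate, 200 nM in 200 µL provides 40 pmol, while 300,000 cells with 100,000 receptors each offer only 0.05 pmol of sites, so depletion is negligible. At a plausible association rate of 100,000 per molar per second, binding settles within minutes, comfortably inside your half hour. Some probe may dissociate during washing, but with matched timing that should reduce the contrast rather than create it.

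Finally, two cancer lines can differ in size, stickiness and many surface proteins. Comparing each with its own library control accounts for most general DNA binding, provided concentration and labelling match and you gate on live cells, while 4 °C suppresses uptake. Binding to another protein remains possible, but an aptamer selected against β3 would need a second target that happened to follow the antibody pattern, which is the less likely explanation.

You could claim that the truncated aptamer retains binding and distinguishes these β3-high and β3-low lines under your conditions, in agreement with the antibody and consistent with β3 recognition. Report sixfold as signal over the library control, since it is not the ratio of β3 between lines, and near background doesn't mean absent. If you later want to establish that binding requires β3, knock it down or out in the high line.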